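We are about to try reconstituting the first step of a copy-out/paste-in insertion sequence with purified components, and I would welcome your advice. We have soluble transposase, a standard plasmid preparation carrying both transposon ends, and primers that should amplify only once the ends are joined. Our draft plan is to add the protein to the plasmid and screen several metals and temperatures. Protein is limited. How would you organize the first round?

Spend your first round on donor topology. A standard plasmid preparation is largely supercoiled, and that can leave an active transposase with no detectable Figure-eight product. Your entire screen could come out blank. Even a preference for supercoiled targets during integration does not tell you what end joining needs.

1. Before adding protein, open the plasmid at a single backbone site away from the ends and their flanks. Purify it and make this your main substrate.
2. Set up an equal amount of supercoiled donor for comparison.
3. Add controls with one-ended linear donor and with no protein.
4. Use submicromolar transposase and sample over time.
5. After stopping, linearize the supercoiled sample too, so that both templates amplify comparably.
6. Run the junction PCR, then clone and sequence the band to confirm it.

Vary metals and temperature afterward. The support for linear donor comes from endpoint PCR with a single enzyme and construct, so yours may differ. To measure the effect, compare linear, supercoiled and relaxed circular donors by quantitative PCR.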